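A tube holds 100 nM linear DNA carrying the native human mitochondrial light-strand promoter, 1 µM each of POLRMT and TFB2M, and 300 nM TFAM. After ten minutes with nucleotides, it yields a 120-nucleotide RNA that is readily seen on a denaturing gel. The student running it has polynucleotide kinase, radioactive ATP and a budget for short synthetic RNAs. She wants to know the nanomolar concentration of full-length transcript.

Ordinarily one extends a labeled dinucleotide, but here it slips along three identical starting bases or adds the +4 nucleotide early, stranding label in a dead end.

Each primed transcript inherits one labeled phosphate. Hence run-off concentration ÷ total primer concentration = run-off counts ÷ whole-lane counts, including unused primer. This reflects promoter output only if the primer extends productively. The +2 to +4 trimer does so poorly, despite ending on a distinct base, whereas the +1 to +3 homopolymer does so efficiently. She should therefore 5′-label the +1 to +3 trimer, supply it in excess and apply that equation.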